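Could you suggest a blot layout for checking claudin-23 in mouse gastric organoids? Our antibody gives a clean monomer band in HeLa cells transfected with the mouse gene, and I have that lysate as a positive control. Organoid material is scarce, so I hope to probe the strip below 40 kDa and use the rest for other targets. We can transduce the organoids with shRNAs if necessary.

Keep this first membrane whole. Some claudin assemblies withstand SDS, so your transfected lysate cannot predict the native position. In human T84 cells, claudin-23 can appear around 130 kDa, about four times its monomer mass. That may not carry over to mouse stomach, so leave the expected size open.

Load equally differentiated organoids carrying a non-silencing shRNA or either of two independent claudin-23 shRNAs, and image from about 15 to 250 kDa. Accept whichever bands fade with both knockdowns. Only then decide where later membranes can be cut.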